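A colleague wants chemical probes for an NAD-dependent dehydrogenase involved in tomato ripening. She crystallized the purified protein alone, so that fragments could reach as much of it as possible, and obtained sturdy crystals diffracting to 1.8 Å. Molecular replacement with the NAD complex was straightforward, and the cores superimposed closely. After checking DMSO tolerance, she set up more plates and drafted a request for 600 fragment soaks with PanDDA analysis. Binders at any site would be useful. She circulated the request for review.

I recommend changing the crystals before using this beamtime. PanDDA finds density that departs from the average of many datasets, so each region must look alike when no fragment is bound. Loops that normally grip NAD may vary between apo crystals and bury real hits under false events. Neither resolution nor core superposition tests for that. Filling the pocket costs little, because probes aimed at such a common cofactor site are likely to be unselective.

Start by comparing the two structures around the NAD site for missing residues, weak density and high B-factors. If NAD orders the region, or the answer is unclear, use the holo form.

The essential change is to add saturating NAD before setting drops. Try 5 mM, keeping it well above the subunit concentration. Estimate occupancy as L/(L + Kd), with L the free NAD in the drop, and aim above 95%. Incubating for 15–30 minutes on ice is only a precaution. Omit substrates and inhibitors so that their pockets remain available.

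Next, run a mock soak matching the intended conditions. A starting point for real soaks is 100 mM fragment in 10% DMSO for 24 hours. Confirm that NAD density and loop order survive, and supplement the soak with NAD if occupancy drops.

Then run PanDDA on about 40 solvent-only crystals plus a few fragment soaks. Events that recur on the same loops, especially without fragments, signal heterogeneity. Complete the ground-state model, including partly ordered termini, and change the protein state if they persist. In the full screen, inspect leftover density beside convincing ligands, since fragments can stabilize real alternative conformations.

Apo crystals remain reasonable if she decides to target the NAD pocket or their own pilot is clean, and clustering by conformation may then help. Evidence for this advice is narrow, so let the pilot decide. Cleaner maps guarantee no particular hit rate, and binders still need an activity assay.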